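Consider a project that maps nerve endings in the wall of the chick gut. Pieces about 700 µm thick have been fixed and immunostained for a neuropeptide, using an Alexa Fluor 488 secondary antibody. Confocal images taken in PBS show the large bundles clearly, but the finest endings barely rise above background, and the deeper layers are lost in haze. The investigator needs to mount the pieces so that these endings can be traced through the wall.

The usual first choice is RIMS, which makes tissue transparent by matching its refractive index. However, RIMS contains about 80-88% w/v iohexol (Histodenz). Iohexol and related iodinated contrast agents dim xanthene dyes, including Alexa Fluor 488, and the loss increases with concentration. The gut may become clear while its finest nerves disappear. Antifade is unlikely to help, since faster bleaching does not appear to be the cause.

The remedy is to use less iohexol and let other solutes supply the index. OPTIClear reaches 1.47-1.48 with only 32% iohexol, which lessens the dimming but does not abolish it.

1. Dissolve 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol in a little water. Adjust to pH 7-8 with hydrochloric acid and make up to 10 mL.
2. Immerse washed tissue in at least three times its volume, and agitate gently at 37 °C. Six hours is usually enough.
3. Mount in the same solution and image promptly, giving every piece the same immersion time.
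4. Return the tissue to PBS, because signal falls during prolonged storage in the medium.

The evidence comes largely from dye tests and human brain, so check spare gut before committing the specimens. Image pieces in buffer, equilibrate each in one candidate medium, and record the same fibres with unchanged settings. Then calculate:

Retention = (signal − background in medium) / (signal − background in buffer).

Use superficial fibres, because improved transparency can conceal dimming farther down. Next, compare signal with background in the deepest layer required, and repeat after the expected wait for the microscope. Adopt the brightest medium that reaches that layer. RIMS should remain adequate for strong labels. For pieces not yet stained, consider Alexa Fluor 647, which is not a xanthene and avoids much autofluorescence.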